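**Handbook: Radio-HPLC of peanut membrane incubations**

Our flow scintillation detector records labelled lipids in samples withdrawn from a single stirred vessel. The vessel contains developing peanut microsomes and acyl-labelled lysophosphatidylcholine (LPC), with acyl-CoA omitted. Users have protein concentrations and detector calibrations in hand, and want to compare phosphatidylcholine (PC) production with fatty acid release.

1. Assay the LPC that the membranes bring to the vessel (E), then supply an equal amount (A). Enlarging peaks with excess substrate can redirect label from PC into fatty acid.
2. Check separate incubations spanning 0.5–5 times E, because that effect rests on little evidence.
3. Integrate diacylglycerol along with PC when totalling transacylation, because it probably arises from freshly made PC.
4. Convert calibrated peaks to amounts using stock specific activity multiplied by A/(A + E). Otherwise, unlabelled membrane LPC leaves your estimates about twofold low.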